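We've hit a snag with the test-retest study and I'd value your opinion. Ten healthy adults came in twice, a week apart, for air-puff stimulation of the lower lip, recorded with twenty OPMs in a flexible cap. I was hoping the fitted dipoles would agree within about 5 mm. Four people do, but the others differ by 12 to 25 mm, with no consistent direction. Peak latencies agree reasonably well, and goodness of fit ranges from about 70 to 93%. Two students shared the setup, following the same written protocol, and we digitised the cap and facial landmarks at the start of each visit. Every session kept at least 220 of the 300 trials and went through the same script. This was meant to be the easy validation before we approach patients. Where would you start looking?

I'd start with sensor positions and orientations. Stable latencies with large shifts in random directions suggest a geometry error, and digitising a flexible cap doesn't necessarily tell you how each sensor tilts or whether it slipped afterwards. Overlay each person's two digitisations in head coordinates and compare distances between landmarks, which should repeat within 2 to 3 mm. Look for sensors floating above or sinking into the scalp, and check how the script gets their orientations. Then see whether the six poor repeaters changed student between visits. Having both students set up one volunteer twice will expose differences such as where they place the preauricular points.

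My second suspect is unstable fitting, since 70% is poor for twenty channels. Fit odd and even trials separately in every session, which is also the quickest way to separate the causes. If the halves agree within a few millimetres but visits don't, suspect geometry. If they disagree, look at baseline noise, bad channels and whether both field lobes are covered. A difference only between early and late trials suggests cap or nozzle slippage.

Third, one dipole may be the wrong model. Lip stimulation can activate both hemispheres, with secondary somatosensory cortex joining in later. Fit the rising edge of the earliest clear component at both visits, allowing for the air tube delay, and try a bilateral pair if the residual looks dipolar.

You may recover the existing data by redoing coregistration, particularly if you collected head shape points. For new sessions, brace the holders, support the cables, capture each sensor's position and tilt before and after recording, and match to the facial surface. Photograph the landmarks and nozzle position for the return visit.

Try that on three poor repeaters before approaching patients. If geometry still limits you, move to a rigid helmet, and if noise does, double the trials. Let the split-half scatter guide your target, as 5 mm is ambitious here and 10 mm may be more realistic.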